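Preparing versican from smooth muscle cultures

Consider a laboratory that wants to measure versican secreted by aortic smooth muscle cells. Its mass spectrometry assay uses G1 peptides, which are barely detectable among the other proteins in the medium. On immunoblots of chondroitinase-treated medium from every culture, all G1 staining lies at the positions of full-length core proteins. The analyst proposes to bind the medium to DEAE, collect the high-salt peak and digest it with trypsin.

The proposal is sound. High-salt fractionation weakens G1 signals when proteolysis has separated much of that domain from the glycosaminoglycan-bearing region, as in aneurysmal aorta. The freed fragments elute early, and their loss outweighs the modest enrichment. Here the blots place G1 on full-length molecules, so it should travel with the chains that bind the resin. Collect the high-salt peak, deglycosylate and trypsinise all samples alike, and quantify the G1 peptides as planned. A routine comparison with starting medium at equal peptide loading will show how much signal has been gained.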